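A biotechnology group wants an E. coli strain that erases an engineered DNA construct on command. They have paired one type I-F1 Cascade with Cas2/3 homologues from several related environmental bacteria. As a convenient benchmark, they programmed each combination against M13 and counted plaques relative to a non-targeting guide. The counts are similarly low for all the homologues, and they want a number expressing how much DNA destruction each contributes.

A plaque or colony appears when incoming DNA escapes every barrier. As a simple model, let b be the fraction escaping Cascade binding, and d the fraction of those escaping Cas2/3. Relative to a non-targeting control, survival is b × d.

For M13, binding can already push plaques to the assay's floor. Changes in d then become invisible, and active and inactive homologues look identical. Equal protection in a strain without Cas2/3 diagnoses this, and needs checking in each system.

Recovering d requires a target that binding only partly restrains, such as a multicopy plasmid with a PAM and fully matched protospacer. Transform target and non-target plasmids separately, induce, and select for all plasmids. Using colonies per microgram:

I = non-target / target = 1 / (b × d).

Without Cas2/3, d = 1, so I(Cascade) = 1 / b, which is appreciably greater than one. Therefore:

I(homologue) / I(Cascade) = 1 / d.

A quotient near one means no detectable contribution. Estimate it from at least three independent experiments, requiring the native Cas2/3 to exceed one well beyond scatter. Since d describes survival, confirm actual degradation with purified components.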